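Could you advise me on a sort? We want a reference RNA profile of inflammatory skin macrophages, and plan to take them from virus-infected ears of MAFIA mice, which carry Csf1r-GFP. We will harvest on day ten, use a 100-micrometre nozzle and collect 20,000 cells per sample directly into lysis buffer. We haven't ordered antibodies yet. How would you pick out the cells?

Once those cells are lysed, their name rests entirely on your gate, and you will be drawing it in a heavily altered tissue. Markers earn their reputations against a limited range of alternatives, so a new setting can supply other cells that qualify. In mouse colon, for instance, atypical macrophages pass the usual dendritic cell gates and contribute their own transcripts to the supposed dendritic profile.

Your likely intruders are Ly6G+ cells, which rise from about day five and predominate after day seven. They make type I interferon and probably do not descend from monocytes. Your macrophage reference could largely describe them.

They can carry GFP, F4/80 and CD68 simultaneously and look mononuclear, so requiring all four at a late time proves too little. Order anti-Ly6C and the Ly6G-specific clone 1A8. Avoid Gr-1, which binds both antigens. Gate CD11b+ singlets, exclude CD19+, CD90+ and NK1.1+ cells, and collect Ly6C+Ly6G− and Ly6C+Ly6G+ cells separately, checking GFP and F4/80 within each. Use the former for your monocyte/macrophage reference, ideally after confirming CX3CR1 expression in separate reporter animals.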